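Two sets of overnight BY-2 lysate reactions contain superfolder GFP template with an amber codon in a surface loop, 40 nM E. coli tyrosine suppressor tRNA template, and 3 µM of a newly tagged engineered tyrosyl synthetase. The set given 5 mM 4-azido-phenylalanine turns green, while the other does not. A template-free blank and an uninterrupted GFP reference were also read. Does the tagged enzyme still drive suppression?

Write the blank-corrected signal as C = H + G, where H is what the lysate produces unaided and G is the gain from adding synthetase. H can be substantial, since tobacco enzymes probably charge this tRNA with the azide, although that mechanism is unconfirmed.

Withholding the analogue removes both terms, so green versus dark is possible even when G = 0. Withholding only the synthetase isolates H. Run that reaction and divide by the blank-corrected reference R, giving G/R = (C − H)/R. Credit the tagged enzyme only if this is reproducibly positive.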